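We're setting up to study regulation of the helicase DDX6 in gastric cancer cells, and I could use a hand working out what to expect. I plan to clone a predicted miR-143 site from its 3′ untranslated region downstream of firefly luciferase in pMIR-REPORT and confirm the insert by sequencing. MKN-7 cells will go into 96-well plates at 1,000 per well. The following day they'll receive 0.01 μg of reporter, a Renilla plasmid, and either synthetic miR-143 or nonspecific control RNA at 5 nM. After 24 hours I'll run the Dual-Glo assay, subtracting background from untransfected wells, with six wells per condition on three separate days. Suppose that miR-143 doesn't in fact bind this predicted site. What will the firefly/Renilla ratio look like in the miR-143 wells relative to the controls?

If miR-143 doesn't bind the site, it has no direct route to repress firefly through your insert, so the ratio should be about the same as with control RNA.

Could the mimic lower it some other way? It would have to recognise another part of the reporter transcript or affect firefly expression differently from Renilla. A given seven-base seed match occurs by chance roughly once in 16,000 bases, so one is unlikely in the vector's short untranslated region, and matches in coding sequence usually act weakly. miR-143 might slow growth or protein production a little, but both luciferases share those effects, which largely cancel in the ratio. Also, 5 nM for 24 hours is a mild exposure, and the control wells receive the same RNA load. None of this is likely to resemble real targeting.

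The straightforward expectation holds. With the controls set to 1, the miR-143 wells should give a firefly/Renilla ratio close to 1, with ordinary scatter and no consistent reduction across the three days.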